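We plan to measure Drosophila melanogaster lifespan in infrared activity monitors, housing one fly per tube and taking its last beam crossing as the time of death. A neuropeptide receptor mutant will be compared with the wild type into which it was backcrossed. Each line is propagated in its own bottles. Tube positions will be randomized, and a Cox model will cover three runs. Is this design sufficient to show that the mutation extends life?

The natural first move is to fit the model and check that the runs agree. However, every run draws on the same two stocks. An unnoticed infection can shorten the control's life each time, however well it is genetically matched. Nora virus is the likely agent, though other microbes may be responsible. The plan therefore needs these additions.

1. We will test both lines for Nora by RT-qPCR, pooling flies kept beyond three weeks in monitor tubes and including a positive control and a host reference gene. A second wild type will help show what lifespan is normal in these tubes.
2. If either line is positive, we will treat embryos of both with 3% bleach for 3 minutes, give two 1-minute rinses in distilled water, and let food microbes recolonize. We will also try this first if the control tests negative but dies unusually early.
3. We will then monitor bleached and unbleached lines together, retesting descendants and aged flies.

If cleaning erases the advantage, we will claim no direct effect on aging. If it holds against a clean, healthy control, we will proceed to genetic rescue.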